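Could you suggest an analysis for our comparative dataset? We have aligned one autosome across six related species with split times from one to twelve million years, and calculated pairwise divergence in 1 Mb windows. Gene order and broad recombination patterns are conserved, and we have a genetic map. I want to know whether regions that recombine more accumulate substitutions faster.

Divergence arises from ancestral diversity plus later substitutions, which can accumulate faster at highly recombining chromosome ends. Removing those ends can reverse its relationship with recombination.

Plot divergence by position. If the ends curve upward, calculate each pair's divergence–recombination covariance for the whole chromosome and the middle half, then plot both against split time. Report both. An increasingly negative interior covariance indicates slower substitution where recombination is higher, possibly through purifying selection, even when the overall covariance rises.

Findings differ between labs, so check the sign with several cutoffs.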